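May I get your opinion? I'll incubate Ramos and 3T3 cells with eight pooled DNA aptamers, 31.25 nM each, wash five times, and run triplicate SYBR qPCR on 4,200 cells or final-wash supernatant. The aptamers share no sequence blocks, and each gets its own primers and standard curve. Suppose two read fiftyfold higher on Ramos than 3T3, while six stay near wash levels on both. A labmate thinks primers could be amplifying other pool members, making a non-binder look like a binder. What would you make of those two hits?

I'll start with what is available to amplify. Assuming a 100 μl incubation, each aptamer supplies about 2 × 10^12 molecules. At a rough 10^4 to 10^5 bound per cell, 4,200 cells would carry 4 × 10^7 to 4 × 10^8 copies, so the pool won't run out and the signal should be comfortably measurable.

Could primers be reading the wrong member? Fiftyfold is about 5.6 cycles, and cross-priming can only produce that difference if some template is already enriched on Ramos. The six near wash levels can't supply it. One hit could be an echo of the other, but with no shared sequence blocks, both primers would have to misprime on an unrelated template. Even a generous one-in-a-thousand efficiency would turn 10^8 copies into only 10^5 apparent copies, roughly ten cycles behind the real binder. Two hits of broadly similar abundance couldn't arise that way.

I also wonder about carryover or cellular DNA. Five washes at roughly twentyfold each would leave under a million free copies, and your supernatant measures that background. Leftover liquid should affect all eight similarly. The cells contribute only about 10^4 genome copies, so an accidental human-specific product would need to come from an abundant repeat, for two separate primer pairs. That seems unlikely, particularly if the melt peaks match your standards.

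I would take both hits as real preferential binders of Ramos over 3T3 under these conditions. Running each primer pair against the other hit would cheaply answer your labmate, but I expect negligible cross-amplification.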